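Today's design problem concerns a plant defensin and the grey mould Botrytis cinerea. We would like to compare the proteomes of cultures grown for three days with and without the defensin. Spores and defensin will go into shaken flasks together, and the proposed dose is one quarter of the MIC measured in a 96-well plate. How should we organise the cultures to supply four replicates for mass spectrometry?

A proteome sample is whatever mycelium manages to grow at your chosen dose, and that dose usually comes from a tiny culture in a plastic well. You are assuming that potency survives the move between vessels.

Sometimes it does not. In one strain of Penicillium digitatum, the antifungal protein AfpB stops growth in shaken flasks at a sixteenth of its reported plate MIC, and removes about 95% of the biomass at roughly 1/130. Whether our defensin does anything similar to Botrytis is an open question, and four flasks will let us check.

Take one defensin batch and one spore suspension. Repeat the plate MIC, and alongside it set up untreated, MIC/4, MIC/32 and MIC/256 flasks under the final conditions. Weigh the mycelium on day three.

If MIC/4 supplies enough, stay near it. If it falls short while the control grows normally, first try replicated twofold dilutions below the lowest dose that fell short, until the harvest is sufficient. We will commit our four replicates to the dose those weights support.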